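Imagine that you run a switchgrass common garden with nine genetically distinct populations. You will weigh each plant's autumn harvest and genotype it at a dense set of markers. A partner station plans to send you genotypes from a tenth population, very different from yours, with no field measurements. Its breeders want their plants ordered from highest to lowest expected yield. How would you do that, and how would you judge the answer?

Most of us would fit genomic BLUP, add fixed effects for population structure, and validate on random folds. The flaw is that random folds keep each test plant's population in training. Models nearly tie on that task, even when they perform very differently in a population they have never seen.

Let's define accuracy as the correlation between predictions and phenotypes within the new population. In strongly structured, densely genotyped switchgrass, a population factor typically costs about 0.05, and sometimes 0.2. Principal components usually change little, but occasionally cost as much as 0.4, even when computed with the target plants included. Some populations escape almost unharmed.

Why? The explanations are still untested. Component slopes may extrapolate badly, and a factor may throw away information about allele effects. Or the simpler model may just order ancestry subgroups better, which would help little within one family.

Here is what you do. First, adjust harvest weights for the field design, leaving genetic differences among populations intact. Don't centre each population, because that behaves much like fitting the factor. Second, construct the relationship matrix from all ten populations. Third, fit yield as an intercept plus a random genomic value plus error, and sort the partner's plants by predicted genetic value. You give up about 0.02 at most by this choice, although accuracy in a new population can still be zero.

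Fourth, check it, because laboratories do not all find the same thing. Set aside each of your nine populations in turn. Predict the same plants with the intercept-only, factor and component models, and put paired intervals on the accuracy differences. Score within families if that is where selection happens. Inspect the worst loss as well as the average. This reveals harm without telling you its cause, and wide intervals or uniformly negligible accuracy settle nothing. Even ties cannot rule out a large loss in the tenth population. Unless structure terms win consistently, send your partner the intercept-only ranking.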